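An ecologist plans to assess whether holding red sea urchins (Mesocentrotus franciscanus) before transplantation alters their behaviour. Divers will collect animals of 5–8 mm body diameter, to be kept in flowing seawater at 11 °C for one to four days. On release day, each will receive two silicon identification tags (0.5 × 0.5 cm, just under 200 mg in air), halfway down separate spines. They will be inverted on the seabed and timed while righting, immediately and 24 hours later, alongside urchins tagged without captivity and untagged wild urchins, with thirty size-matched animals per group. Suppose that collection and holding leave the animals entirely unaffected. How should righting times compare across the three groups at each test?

It helps to put the tags and the animal on the same scale. An urchin 5–8 mm across weighs roughly 60–250 mg in air and, being largely water, perhaps 15–60 mg submerged. Your two tags total nearly 400 mg in air. With silicon's density of about 2.3 g/cm³, they still weigh around 220 mg in seawater, or roughly four to fifteen times the animal's own submerged weight.

A load of a few percent might be negligible, but this one is far beyond that. Each plate is also nearly as wide as the body and sits halfway along a tiny spine, where it will lever against the joint, obstruct neighbouring spines and catch the surge. The tube feet must overcome all of this to turn the animal over.

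Even with no effect of holding, I would expect both tagged groups to right much more slowly than the untagged wild urchins, with many failing altogether. The two tagged groups should resemble each other immediately and at 24 hours, and both should remain impaired because the load persists. Apparent recovery could well reflect shed tags or broken spines. Their similarity would tell you little about captivity, since widespread failure would conceal any real holding effect. I would instead compare untagged held and untagged freshly collected animals, keeping them identifiable in separate seabed enclosures and recording failures to right within a fixed time.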